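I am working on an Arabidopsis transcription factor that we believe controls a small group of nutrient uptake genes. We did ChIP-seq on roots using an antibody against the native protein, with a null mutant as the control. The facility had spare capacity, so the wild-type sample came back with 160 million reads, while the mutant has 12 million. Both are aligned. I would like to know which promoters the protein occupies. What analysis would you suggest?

Call peaks on random portions of the wild-type library, each close to the mutant's depth. MACS2 scales unequal libraries automatically, but with few sites and a thirteenfold gap, it can find only about half the peaks that such portions reveal.

1. Obtain the fragment length, L, from strand cross-correlation.
2. Before removing duplicates, run `samtools view -b -s 1.1` with five different seeds before the decimal point. Each output will hold about 16 million reads.
3. Call each against the mutant at q = 0.05, using the Arabidopsis genome size.
4. Call the whole library too. The evidence for this loss comes from one factor and an early MACS2 release, so check it yourself. If the whole library gives fewer peaks, rely on the portions.
5. Look for missed sites by calling each portion with `-p 0.001 --scale-to large --nomodel --extsize L`. Most candidates will be noise. Run irreproducible discovery rate analysis on all ten pairs, retaining peaks that consistently pass 0.01.
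6. If that list disagrees with step 3, try other depths until it stabilizes.

All portions share one library's artifacts, so verify the promoters using independently grown roots.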